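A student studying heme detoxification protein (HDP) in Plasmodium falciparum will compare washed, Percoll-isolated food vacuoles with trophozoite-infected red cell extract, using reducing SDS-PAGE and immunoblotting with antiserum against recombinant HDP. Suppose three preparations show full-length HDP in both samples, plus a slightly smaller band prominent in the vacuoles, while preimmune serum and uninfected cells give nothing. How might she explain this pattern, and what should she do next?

I start with the HDP in the infected cell, all of which is sampled by the whole extract. Isolation discards most soluble protein and concentrates the vacuoles, so a minor vacuolar form could become prominent. The blank controls argue against a red cell protein or a signal generated by heme itself.

Could leftover cytosol supply the signal? Washing and Percoll should remove most of it, and any remainder would reproduce the extract's band pattern. It might contribute some full-length HDP, but it would not by itself enrich a smaller species.

Next I consider what HDP could turn into. The vacuole contains plasmepsins and falcipains, which could trim a terminus while leaving most epitopes intact, and the released peptide would run off the gel. Those enzymes could also act during isolation or lysis. That alternative is credible because the vacuoles undergo longer handling, and three preparations would repeat the same artefact. Reduction and SDS make a folding difference unlikely.

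My likeliest reading is that HDP reaches the food vacuole and some is proteolytically shortened there, although this says nothing yet about activation. She should repeat the isolation cold with E-64, pepstatin and a broad inhibitor mixture throughout, compare cells lysed directly in hot SDS, and add tagged full-length HDP at vacuole lysis to reveal cleavage in the tube. If the smaller band persists while the added protein stays intact, she should immunoprecipitate it and use mass spectrometry or N-terminal sequencing to confirm that it is HDP and locate the cut.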